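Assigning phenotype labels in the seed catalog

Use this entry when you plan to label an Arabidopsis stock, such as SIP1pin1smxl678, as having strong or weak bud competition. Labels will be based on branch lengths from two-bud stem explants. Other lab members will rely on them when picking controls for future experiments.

1. Measure both buds daily until scoring. In SIP1pin1smxl678, one often dominates and stops before the other grows, which final lengths conceal.
2. Plot upper against lower length, connecting each explant's days. A bend from an axis toward the diagonal exposes this relay, which cannot be assumed present or absent in unchecked stocks.
3. Divide the longer final length by the pair's total. Catch-up growth lowers this score, so base labels on it only where relays are absent.
4. Where relays occur, file the plots with the score and withhold the "weak" label, so nobody picks a misleading control.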